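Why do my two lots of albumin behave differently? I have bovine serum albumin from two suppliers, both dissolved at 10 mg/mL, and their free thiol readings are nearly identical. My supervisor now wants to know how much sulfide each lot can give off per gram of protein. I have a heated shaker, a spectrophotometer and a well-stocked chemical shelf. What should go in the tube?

Your numbers could come out far too low if you assume that release needs a reductant. Hot alkali does it unaided, and ascorbate sharply cuts the yield in NaOH at 80 °C.

Mix 50 µL of your albumin with just 100 µL of 0.4 M trisodium phosphate (more reproducible than NaOH), 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate. Only then heat it, capped and shaking, at 95 °C for 45 minutes. Wash the zinc pellet and measure its sulfide as methylene blue against identically treated standards.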